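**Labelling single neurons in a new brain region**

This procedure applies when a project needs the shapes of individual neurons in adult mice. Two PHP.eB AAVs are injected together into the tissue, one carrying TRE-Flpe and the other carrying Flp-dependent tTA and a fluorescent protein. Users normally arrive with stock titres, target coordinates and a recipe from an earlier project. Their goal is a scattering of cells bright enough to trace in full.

1. Match the starting driver:amplifier ratio to the target: 1:10,000–1:1,000 for CA1, about 1:300 for cortex and about 1:30 for Purkinje cells. Cell types differ in how readily leaky Flpe starts feedback, so an inherited recipe may label almost nothing.
2. Fix the tTA amplifier at around 60% of the mixture, since overall dilution reduces activation nonlinearly.
3. Vary only the Flpe driver, testing about threefold either side, because these values are guides and cerebellar evidence is limited.
4. Select for separable arbors at three weeks, looking slightly off-centre because density peaks at the injection site.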